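A yeast engineer would expect a promoter that is strong on ethanol to be strong whenever ethanol is the food. But ADH2, which drives high expression in ethanol-grown cells, is weak when minimal-medium cultures finish their glucose and turn to the ethanol they made. Possibly they can no longer synthesise much protein.

A fermentation scientist might likewise treat two steady-state yeast cultures as interchangeable. Yet when both are shifted to near-zero growth, the one held longer beforehand can consume more sugar for maintenance and lose more viability. The reason is unknown.

These cases share a pattern, if not a mechanism: knowing a cell's present surroundings is not enough to predict its behaviour.

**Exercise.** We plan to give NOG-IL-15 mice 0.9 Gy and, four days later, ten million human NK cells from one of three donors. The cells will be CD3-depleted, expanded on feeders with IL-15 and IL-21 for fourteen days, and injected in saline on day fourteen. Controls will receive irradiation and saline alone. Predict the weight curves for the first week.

**Solution.** The mouse is the new environment, like the ethanol phase or the near-zero growth vessel, and the cells' route into it is two weeks of uninterrupted stimulation. The yeast cases tell us to examine that route, but cannot supply the outcome. It is a particular fact about these NK cells that they can cause weight loss within 24–48 hours, with raised plasma human IFN-γ, probably because they arrive activated. Expect any dip below controls to be usually temporary, but severe with some donors. It could be mistaken for an unavoidable cost of NK transfer.

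Although waiting harmed the yeast, a pause without cytokines helps here. Wash the cells between days ten and twelve, and finish the culture in RPMI with 10% serum only, at roughly a million per mL. Check for reduced CD69 and maintained viability, then pilot each donor under humane endpoints. Weights should now stay level, with little IFN-γ, and human NK cells should still be present at three weeks.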